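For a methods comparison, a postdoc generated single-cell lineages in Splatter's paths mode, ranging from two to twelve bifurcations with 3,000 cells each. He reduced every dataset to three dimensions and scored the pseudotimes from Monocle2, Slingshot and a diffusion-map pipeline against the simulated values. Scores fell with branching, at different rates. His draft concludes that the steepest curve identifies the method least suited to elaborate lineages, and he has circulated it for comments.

The conclusion is premature, because the larger datasets may no longer have the shape their labels describe. Splatter changes expression between waypoints without making new branches head away from existing ones. Distant parts of the lineage increasingly touch, and methods differ greatly in how badly these short-circuits derail them.

First, colour each embedding by true branch and look for folding. Build a nearest-neighbour graph and divide the number of edges between branches sharing no branchpoint by the total number of edges. Treat this as a sensible but unvalidated indicator. Calculate it before and after reduction: overlap in both points to the simulation, while overlap only afterwards points to the embedding. Three dimensions are probably too few, so try more.

Most importantly, plot that fraction against bifurcation count and rebuild the headline comparison from levels where it stays low, presenting the others separately. Fix the cells per branch, since a fixed total starves larger trees. Then repeat everything, checks included, in PROSSTT. The claim stands only if the gap survives on well-separated trees from both simulators.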